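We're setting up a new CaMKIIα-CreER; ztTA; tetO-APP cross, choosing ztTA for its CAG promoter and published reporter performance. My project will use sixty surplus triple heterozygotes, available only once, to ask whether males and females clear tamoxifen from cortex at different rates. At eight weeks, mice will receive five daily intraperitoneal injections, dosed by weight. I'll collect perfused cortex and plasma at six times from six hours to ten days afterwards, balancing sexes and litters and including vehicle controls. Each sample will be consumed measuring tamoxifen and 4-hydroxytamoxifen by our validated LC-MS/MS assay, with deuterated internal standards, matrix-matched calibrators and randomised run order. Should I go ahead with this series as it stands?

We are measuring drug concentrations, so let's ask where the genotype could enter. The ztTA allele might recombine inefficiently or drive less APP than its reporter performance suggests. That would matter for an amyloid study, but tamoxifen is absorbed, metabolised and cleared whether or not the switch works.

If it does work, could APP change cortical clearance? We would need substantial vascular or tissue pathology, which is implausible within about two weeks of first induction in eight-week-old mice. Binding to CreER is also an unlikely reservoir, since receptor capacity should be small beside the drug load from five injections. Both sexes carry the same alleles anyway.

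Next we consider exposure. Males and females differ in fat content and hepatic metabolism, so dosing by weight may give different starting concentrations. However, we get rates from the slopes, and paired plasma helps us tell whether a cortical difference simply follows systemic elimination. Perfusion deals with residual blood, while deuterated standards, matched calibrators and randomised order cover recovery, ion suppression and drift.

Then we count animals. Six times and two sexes give twelve groups, allowing about four mice each even if we reserve twelve for vehicle. That could miss a subtle difference, but we fit the whole time course, and the interval on the sex difference will show what we can exclude. Six hours to ten days should span most of the washout, and the earlier points still inform the decline if the last falls below quantification.

Finally, the mice are available once and each sample is consumed. That would argue for holding tissue back if we needed a second measurement, but our validated assay already measures both compounds of interest, and checking APP induction would not change that comparison.

None of these risks seriously threatens the question we are asking, so we should go ahead with the series as it stands.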